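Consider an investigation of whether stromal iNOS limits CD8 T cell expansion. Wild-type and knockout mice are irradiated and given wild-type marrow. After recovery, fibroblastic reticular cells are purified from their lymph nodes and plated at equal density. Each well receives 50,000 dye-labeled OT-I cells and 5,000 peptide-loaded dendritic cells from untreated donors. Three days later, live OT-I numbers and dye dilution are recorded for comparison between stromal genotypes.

Compare the counts and division profiles directly. Average replicate wells for each stromal donor, treat the donor mouse as the experimental unit, and analyze log counts by genotype. Report the ratio of geometric means with its confidence interval. Wells without stroma and wells without peptide provide the usual reference points.

Extra care is needed when specific T cells are counted in the nodes of the chimeras themselves. Limited evidence indicates that irradiated iNOS-deficient hosts can fail to trap circulating lymphocytes, so that weak recruitment passes for weak proliferation. Such experiments require a check of node swelling against each group's uninfected controls, together with unirradiated comparisons.

Here, however, the same number of T cells was pipetted into every well. None had to arrive from the blood, and none could leave. A swelling check would add nothing to this comparison.

Higher counts and greater dye dilution on knockout stroma can therefore be read as relief from iNOS-dependent suppression. State the conclusion as applying to culture, which may exaggerate the suppression that occurs in an animal.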